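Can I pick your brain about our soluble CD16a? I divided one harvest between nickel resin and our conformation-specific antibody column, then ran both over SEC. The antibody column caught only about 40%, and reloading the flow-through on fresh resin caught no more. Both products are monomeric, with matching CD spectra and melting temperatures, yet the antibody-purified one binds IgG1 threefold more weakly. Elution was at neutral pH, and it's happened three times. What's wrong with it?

Probably nothing is damaged. My best bet is that the antibody selects a CD16a glycoform that binds IgG1 more weakly. Fresh resin caught no more, so the other 60% is a different population, whereas nickel collects both. CD16a has five N-glycosylation sites, and the glycans at Asn162 and Asn45 can shift Fc affinity severalfold with little effect on CD, melting temperature or SEC.

The quickest test is to purify the antibody flow-through on nickel and measure it alongside both products, using the same IgG1 lot because Fc fucosylation strongly affects affinity. Also put some nickel product through the elution buffer alone. These are the possibilities, likeliest first:

- With glycoform selection, the flow-through should bind more tightly than the eluate, and remixing them 60:40 should reproduce the nickel product. Expect it to beat the nickel product by only about 1.5-fold. Compare the fractions on a gel before and after PNGase F, then use glycopeptide mass spectrometry to check site occupancy and composition. The fix is to change the capture step.

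- Elution could still cause local damage if your neutral buffer relies on a chaotrope or concentrated magnesium chloride. The buffer-treated control would then lose binding too, and immediate desalting or a milder eluent should help.

- Leached antibody could block the Fc site, particularly if the clone is 3G8, although SEC should remove most complexes. This would mainly lower the active fraction, so check maximum binding and run an anti-mouse IgG ELISA if the remix falls short. Prewashing the resin should reduce it.

For routine preps, I'd use nickel followed by SEC, adding ion exchange if purity demands it and pooling broadly to avoid selecting glycoforms again. Avoid using that antibody for assay capture or quantification too, since it would introduce the same bias. If you need a more uniform receptor, express it in GnTI-deficient HEK293 cells or with kifunensine, bearing in mind that oligomannose CD16a generally binds IgG1 more tightly.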